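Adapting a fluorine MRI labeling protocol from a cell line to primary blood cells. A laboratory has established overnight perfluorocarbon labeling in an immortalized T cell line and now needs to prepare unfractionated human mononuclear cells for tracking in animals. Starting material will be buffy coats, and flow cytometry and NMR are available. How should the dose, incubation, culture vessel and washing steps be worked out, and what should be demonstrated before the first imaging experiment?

Treat the cell line protocol as a starting point and optimize by cell subset. Monocytes take up far more emulsion than resting lymphocytes, so the signal from labeled mononuclear cells may largely represent a minority population. Use buffy coats as fresh as possible, remove platelets with one or two spins at 120 to 200 g, and record the starting composition.

Begin at 2 to 5 million cells per mL in RPMI with 10% serum, testing 0, 1, 2.5, 5 and 10 mg/mL perfluorocarbon overnight. Then compare about 4, 18 and 24 hours at the best two doses. Choose the lowest exposure that gives adequate loading with the least selective cell loss, and confirm it in at least three donors.

Use ultra-low-attachment plates or fluoropolymer bags, since ordinary culture plastic retains the best-labeled cells. Harvest with cold PBS containing 2 mM EDTA and wash three times at 300 to 400 g for 10 minutes. Dense emulsion droplets can pellet with cells, so take a cell-free sample through the same procedure and measure its carryover. Confirm recovery at full scale, initially seeding twice the number needed.

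Check absolute monocyte yield against mock-labeled cells, because overnight labeling can cut the CD14-positive fraction roughly tenfold despite low-attachment plastic and good viability. The cause is uncertain, so inspect the harvested vessel for adherent cells and stain for CD33 or CD64 with HLA-DR to find monocytes whose CD14 has dimmed.

Measure mean fluorine per cell by NMR on about 3 to 5 million counted cells against a trifluoroacetic acid reference. A fluorescent version of the emulsion, combined with CD3, CD19, CD56, the monocyte markers and a viability dye, shows which cells label, while microscopy confirms internalization. NMR on sorted fractions is the firmer measure, because dye and fluorine can separate.

Before imaging, demonstrate viability of at least 80%, reproducible recovery and composition, label retention over the planned imaging period, and preserved activation status and chemotaxis relative to mock-labeled cells. Finally, scan a dilution series of labeled cells with the intended coil and scan time, and compare the detection limit with the number expected at the target, often only a few percent of the dose. If that falls short, improve coil sensitivity or enrich for monocytes, checking their recovery after labeling. If T cells are the real interest, activated, expanded cells generally label better, although they traffic differently.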